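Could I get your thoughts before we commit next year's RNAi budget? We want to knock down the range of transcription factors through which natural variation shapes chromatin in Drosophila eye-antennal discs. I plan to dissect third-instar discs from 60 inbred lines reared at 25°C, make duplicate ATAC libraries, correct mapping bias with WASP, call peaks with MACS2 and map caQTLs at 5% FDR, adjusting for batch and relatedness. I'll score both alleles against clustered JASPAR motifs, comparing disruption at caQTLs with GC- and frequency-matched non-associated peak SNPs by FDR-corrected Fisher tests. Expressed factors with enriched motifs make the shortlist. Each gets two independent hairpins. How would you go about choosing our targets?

The budget depends on whether motif enrichment will recover a broad range of regulators or only the most visible ones. Several possible distortions are already handled. WASP addresses mapping bias, the relatedness adjustment limits spurious associations, and matched SNPs control for composition and allele frequency. Sixty lines will miss weak effects, but short linkage disequilibrium in flies helps localise those detected.

The tissue is the harder problem. Bulk caQTL mapping works best in fairly uniform cell populations, where a variant acts in nearly every nucleus. An eye-antennal disc contains antennal and eye progenitors, furrow cells, differentiating photoreceptors, peripodial cells and glia. Disrupting a site for a widespread epithelial factor, such as Grainy head, changes accessibility across much of the sample. Disrupting a site for Atonal or Glass affects only a subset. As a rough illustration, halving accessibility in a tenth of the cells shifts an otherwise uniformly open peak by five percent. A peak unique to those cells keeps its fold change but may have too few reads to test well.

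The significant caQTLs will therefore probably favour broadly active factors. Matching on GC and frequency cannot restore the missing signal, and real but undetected variants will sit in the background set. Two hairpins can strengthen the evidence for a listed factor but cannot reveal an omitted one. The shortlist could validate well while covering little of the intended range.

Before committing the budget, make one change: add single-nucleus ATAC on discs pooled from the same lines, assign nuclei to lines by genotype, and repeat the mapping and enrichment within the major cell populations. Choose expressed targets from both the bulk and population-level results. It is quite likely that bulk data alone would underrepresent regional factors, although how many is uncertain, and the rarest populations may remain unresolved.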